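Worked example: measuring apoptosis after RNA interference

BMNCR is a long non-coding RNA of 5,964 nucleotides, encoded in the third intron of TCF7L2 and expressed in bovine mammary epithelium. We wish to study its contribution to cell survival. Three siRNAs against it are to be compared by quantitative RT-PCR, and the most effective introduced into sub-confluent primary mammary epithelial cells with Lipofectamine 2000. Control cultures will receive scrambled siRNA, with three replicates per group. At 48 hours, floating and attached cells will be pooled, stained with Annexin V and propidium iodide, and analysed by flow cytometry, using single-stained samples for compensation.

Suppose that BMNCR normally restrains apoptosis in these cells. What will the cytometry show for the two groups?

The prediction depends first on whether the siRNA reaches its target. An intronic long non-coding RNA could be largely nuclear, where RNA interference tends to work less well. However, being encoded in an intron doesn't fix where the mature RNA resides, and your quantitative RT-PCR comparison will expose a failed knockdown before you reach the cytometer.

The host gene also deserves a thought, because TCF7L2 acts in Wnt signalling and can influence survival. To mislead you, the siRNA would have to lower TCF7L2 substantially and directly. Its target is absent from the spliced TCF7L2 message, and siRNAs generally act poorly on short-lived nuclear precursors, so that is unlikely.

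Lipofectamine and detachment will injure some primary cells, but both groups receive the same handling, and toxicity would have to be severe to hide the difference. Pooling floating and attached cells keeps the dying population in your sample.

You should therefore see a higher apoptotic fraction after BMNCR knockdown than with scrambled siRNA. The control should consist mostly of viable, double-negative cells, with a modest background of death. Knockdown should move cells into the Annexin V-positive, propidium iodide-negative quadrant, representing early apoptosis, and the double-positive quadrant, representing late apoptosis or secondary necrosis. Compare the sum of those two quadrants between groups. The size of the increase, and its split between early and late stages, will depend on the depth and timing of knockdown.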